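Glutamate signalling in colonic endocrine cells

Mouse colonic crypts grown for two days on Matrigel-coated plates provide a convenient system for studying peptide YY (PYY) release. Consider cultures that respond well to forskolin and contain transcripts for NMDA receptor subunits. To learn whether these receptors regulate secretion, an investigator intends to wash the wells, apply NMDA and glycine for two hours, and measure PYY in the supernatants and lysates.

Keep 1.2 mM Mg²⁺ in both wash and stimulation buffers. Although omitting it unblocks NMDA receptors, established crypts can then detach rapidly, even with calcium present. Lost cells reduce the signal or, by shrinking the lysate, inflate percentage secretion. The tolerance of GLUTag cells does not predict crypt behaviour.

Evidence for this detachment is limited, and no safe threshold is known. Before reducing Mg²⁺, take spare wells through the entire procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and afterwards. Adopt the lowest concentration that leaves attachment, LDH leakage, basal secretion and the forskolin/IBMX response unchanged.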